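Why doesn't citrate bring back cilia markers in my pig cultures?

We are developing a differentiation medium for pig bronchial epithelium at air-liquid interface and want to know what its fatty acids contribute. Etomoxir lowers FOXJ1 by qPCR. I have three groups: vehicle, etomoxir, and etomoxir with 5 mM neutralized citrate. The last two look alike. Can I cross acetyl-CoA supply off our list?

Add a citrate-only group before crossing anything off. In mouse airway cultures, 5 mM citrate or acetate can prevent differentiation even when neutralized. If pig cells respond similarly, citrate could correct a shortage while holding FOXJ1 down itself, and showing that acetyl-CoA rose would not expose the problem. One unproven explanation is feedback, since acetyl-CoA yields malonyl-CoA, which inhibits etomoxir's target, CPT1.

1. Grow all four groups together in at least three independent cultures, with equal pH and sodium. Collect a day 0 sample to verify normal induction.
2. Average log expression for vehicle (V), etomoxir (I), citrate (S) and the combination (B). Look at S first. Your rescued fraction is (B − I)/(V − I), but even a perfect bypass should reach only about (S − I)/(V − I). When S sits near I, report the test as uninformative.
3. If citrate lowers FOXJ1, dilute it until differentiation is spared, then repeat the rescue. Only then pay to confirm acetyl-CoA replenishment. A dose that does both may not exist.
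4. In other wells, leave fatty acid oxidation running and restrict cytosolic acetyl-CoA from airlift. Inhibit SLC25A1 with 2 mM benzenetricarboxylate and, separately, ATP citrate lyase with 60 µM SB204990. These starting doses are unvalidated. Count mature cells around day 10.
5. Verify depletion, for example by histone acetylation, because ACSS2 can compensate using acetate. If cilia look normal, try BMS-303141 or knock down either target before believing it.

Poor differentiation in healthy cells would be consistent with a cytosolic shortage. Normal differentiation despite verified depletion argues against one, making other outputs, such as protein glycosylation, worth examining. Neither outcome tests mitochondrial acetyl-CoA.

Restricting supply can reduce ciliation, but results vary between labs, and the evidence on citrate itself is narrow. Use these controls to establish what holds in pigs.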